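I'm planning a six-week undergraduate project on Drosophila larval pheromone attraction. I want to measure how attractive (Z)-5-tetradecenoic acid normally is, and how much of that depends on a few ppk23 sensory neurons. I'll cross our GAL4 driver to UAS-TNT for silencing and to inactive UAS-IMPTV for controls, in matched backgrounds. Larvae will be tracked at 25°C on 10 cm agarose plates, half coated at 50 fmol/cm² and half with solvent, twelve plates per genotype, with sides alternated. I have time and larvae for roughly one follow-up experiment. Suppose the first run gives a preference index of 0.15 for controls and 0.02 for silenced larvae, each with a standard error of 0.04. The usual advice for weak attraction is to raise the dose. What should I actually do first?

Your controls would be nearly four standard errors above zero, so there is attraction to work with. The difference from silenced larvae is 0.13 with a standard error of about 0.057, which is suggestive but leaves the dependent fraction very uncertain. Alternating sides deals with a fixed room bias, and the matched backgrounds make the comparison reasonable.

A higher dose might enlarge the signal, but that assumes dose is what limits it. Attraction can plateau or reverse, and more compound could recruit other neurons, changing the dependence you want to measure. Simply adding plates would improve precision, but would leave another assumption untested, namely that 0.15 represents normal attraction.

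Both your groups carry the driver and express a foreign protein in the same few neurons. IMPTV lacks the toxin's protease activity, but that does not guarantee that expressing it, or GAL4, is harmless. Neither group tells you what unmanipulated larvae do. If those scored 0.30, your control would already have lost half the response, and raising the dose could conceal the problem. I have no evidence that this is happening, but nothing in the first run excludes it. With twelve plates per group and similar scatter, that gap would be about 2.6 standard errors, so a large impairment is testable, though a small one is not.

I would spend the follow-up at the same 50 fmol/cm², running wild-type larvae of the matched background alongside both original crosses, with twelve plates each interleaved across days. That costs twelve more plates than a plain repeat and also replicates the silencing result. If wild type is clearly higher, use it as your measure of normal attraction and report the control's deficit separately from the toxin's effect. If it is also near 0.15, report modest attraction at this dose. I am fairly confident this is the most useful next run, whichever result it gives.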